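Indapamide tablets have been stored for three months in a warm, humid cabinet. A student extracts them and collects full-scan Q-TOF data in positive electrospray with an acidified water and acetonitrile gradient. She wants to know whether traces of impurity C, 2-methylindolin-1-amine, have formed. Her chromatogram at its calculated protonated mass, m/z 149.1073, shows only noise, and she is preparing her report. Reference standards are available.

Readily oxidised amines can reach the detector mostly two hydrogens lighter than their calculated [M+H]⁺.

Question 1. What should she plot before reporting?

She should plot 149.1073 minus 2.01565, or approximately 147.0917, starting at ±0.003 Da. Her original window excludes what may be most of the signal. A separate 149.1073 trace provides support, but need not show a peak near the detection limit.

Question 2. Would a peak at the lower mass prove that impurity C is present?

It would not, because protonated 2-methylindol-1-amine, an oxidation product, has an identical formula. She needs retention times, ideally from standards of both compounds. Matching, coeluting traces suggest oxidation after the column, while a separate peak suggests another substance.

Question 3. How can she make the result dependable?

Evidence for this ion preference is limited, so she should scan a fresh standard at low collision energy and choose whichever ion gives the best reproducible signal-to-noise ratio in spiked tablet extract. She should then check response and ion ratio across concentrations, matrices and injection order.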